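Three DNA variants are used to label Staphylococcus aureus CC398 as livestock-associated. They mark the lineage common in Europe and North America, so a separate animal lineage in China comes out as human, and livestock association is undercounted.

A PCR screen for the Listeria lineage CC9 likewise misses close relatives that lack its marker gene, and true matches get discarded. Each assay depends on a small signature that some members of the group don't carry.

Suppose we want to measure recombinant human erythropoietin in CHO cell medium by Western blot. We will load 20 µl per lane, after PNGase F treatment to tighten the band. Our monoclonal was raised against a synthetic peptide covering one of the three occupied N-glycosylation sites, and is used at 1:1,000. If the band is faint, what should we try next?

Here the signature is the epitope, and the overlooked relative may be the digested hormone, so a productive culture could seem poor. Unlike the bacterial variants, this one can be compared directly with its starting material.

PNGase F can eliminate detection when an epitope spans a glycosylation site, probably because it converts asparagine to aspartate. This can happen although the antibody needs no glycan and that residue is not a critical contact. The evidence comes from another protein, so for erythropoietin it is a suspicion to test before loading more.

1. Load equal amounts of untreated and digested medium. EndoH spares the asparagine and can preserve detection, but will barely cut this protein's complex glycans.
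2. Probe duplicate blots with the monoclonal and a polyclonal against the whole protein.
3. If both give weak signals, check transfer, recovery and expression.
4. If only the monoclonal fades after digestion, measure untreated samples, or use the polyclonal after validating it on digested standards.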